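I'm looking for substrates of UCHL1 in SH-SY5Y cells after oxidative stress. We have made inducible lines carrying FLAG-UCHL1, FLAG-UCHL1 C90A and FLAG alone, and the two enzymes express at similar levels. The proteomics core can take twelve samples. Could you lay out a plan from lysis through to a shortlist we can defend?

Run four replicates of each line, and treat wild type versus FLAG as a substrate search in its own right. It is tempting to accept only proteins enriched with C90A. However, an alanine mutant can hold free ubiquitin, which may shut out substrates that the normal enzyme binds. That explanation is inferred from limited evidence on another enzyme, so check how yours behaves.

1. Lyse the stressed cells with 0.5% NP-40 and 20 mM N-ethylmaleimide to preserve ubiquitylation. Digest with Benzonase at low salt, then extract and wash at 300 mM NaCl. These are starting conditions to try in a pilot.

2. Probe the pilot eluates for ubiquitin without running 8–17 kDa off the gel. Strong mono- or di-ubiquitin specific to C90A suggests plugging, while a high smear suggests trapping. If the trap fails, carry on with wild type as your main source of candidates.

3. After mass spectrometry, test each enzyme separately against FLAG, starting at twofold enrichment and a 5% false discovery rate. Accept hits from either test. This choice matters most, since later validation cannot rescue a discarded protein.

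4. Divide each hit's intensity by the UCHL1 intensity in that sample, then calculate log2(C90A/wild type). Positive scores point to trapping, and negative scores to binding that needs an intact or vacant site. Scores near zero remain eligible.

5. Shortlist proteins that repeatedly appear with wild type and never with C90A, even though they lack a ratio. Put them first if the pilot suggested plugging.

6. Verify binding with reciprocal and endogenous immunoprecipitations, adding ethidium bromide for DNA-binding proteins.

7. Isolate ubiquitylated candidates from stressed cells, wash with 1 M NaCl, add recombinant UCHL1 or tag alone, and blot for ubiquitin. Loss of signal supports catalysis in vitro. Read any knockout follow-up cautiously, since removing the enzyme may also disturb the steps that lead to ubiquitylation.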